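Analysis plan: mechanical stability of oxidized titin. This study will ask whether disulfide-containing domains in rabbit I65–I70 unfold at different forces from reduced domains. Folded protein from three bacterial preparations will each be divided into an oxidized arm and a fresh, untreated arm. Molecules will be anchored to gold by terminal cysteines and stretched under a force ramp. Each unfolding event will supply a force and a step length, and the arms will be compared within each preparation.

Sample requirement. The oxidized arm will receive 0.3% hydrogen peroxide plus 1 mM CuCl₂ overnight at room temperature. The comparison depends chiefly on this choice. Three days of peroxide by itself leaves the buried cysteines of I65–I70 largely reduced, so the arms could look alike even if disulfides strongly affect stability.

Handling. Treatment will follow affinity purification, with reducing agents and chelators omitted as a precaution. Terminal thiols will then be regenerated with 20 mM TCEP for 30 minutes on ice. This spares the I69 disulfide but may open some others. Both arms will undergo size exclusion. Because copper with peroxide can cause damage, intact mass and aggregation will be examined before a batch is accepted.

Extent of oxidation. Each batch will also be held near 170 pN for long enough to unfold its reduced domains. The oxidized fraction will be S/(S + F), where S counts shortened unfolding steps and F counts full-length ones. Delayed steps from disulfide rearrangement will enter neither count. Treated batches should show a majority of shortened steps, with some full-length steps remaining.

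Primary comparison. Ramp events will be classified by length. Within each preparation, the median force of shortened events in the treated arm will be compared with that of full-length events in the untreated arm, at the same ramp rate.

Interpretation. Exclusion of peroxide by the fold and low thiol reactivity in the hydrophobic core are both possible reasons for the resistance, and neither is established. The gain from copper and warming is known, while their individual shares are not clear. These questions do not alter the protocol, and the step counts cannot resolve them. No bond between strands F and G is expected to be detectable, and muscle may use different pairings. We will therefore report the force difference for recombinant protein oxidized with copper and peroxide.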